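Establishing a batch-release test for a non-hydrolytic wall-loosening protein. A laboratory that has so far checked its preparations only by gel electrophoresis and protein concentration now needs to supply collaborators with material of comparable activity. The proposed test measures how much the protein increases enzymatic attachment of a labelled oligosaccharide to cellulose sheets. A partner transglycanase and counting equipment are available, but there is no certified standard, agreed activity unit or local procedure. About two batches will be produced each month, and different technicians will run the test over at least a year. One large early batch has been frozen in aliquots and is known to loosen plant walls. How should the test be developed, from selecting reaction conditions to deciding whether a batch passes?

I would develop a relative potency assay, defining the frozen batch as 100% and running it beside every new batch. This cancels most variation from label, enzyme and technician. Keep single-use aliquots at −80 °C, split between two freezers, and reserve one lot each of paper and transglycanase.

Start with uniform paper pieces wetted with 20 µl of 50 mM succinate containing enzyme, about 1 kBq of labelled oligosaccharide and 0.5 mg/ml BSA. The BSA prevents simple enzyme protection from masquerading as activity. Incubate sealed at 25 °C, stop with formic acid, wash until blanks are low, then dry and count.

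Choose the pH by comparing reference with buffer at pH 4.5, 5.5, 6 and 6.8, measured in the complete mixture. Take the largest reproducible blank-corrected ratio with counts well above background. The enzyme's own optimum can make good material look dead: bacterial expansin may barely stimulate hetero-trans-β-glucanase at its optimum of 5.5, yet stimulate it clearly at 4.5. Your pair may differ, so let the scan decide.

Choose an enzyme dose and time that keep incorporation linear even when stimulated. Titrate the reference over roughly 1 to 300 µg/ml and select four concentrations on the rising part of the curve.

Next, establish that the test detects bad material. Heat-inactivated reference should give no boost, and partly damaged samples should lose activity in both this test and a wall extension assay. If they disagree, or stimulation is too small to measure precisely even at the best pH, use extension or paper weakening for release instead.

Each run should contain both dilution series in triplicate, with no-enzyme, enzyme-only and batch-without-enzyme controls. Fit parallel curves against log concentration and calculate potency from their horizontal separation. Have at least two technicians complete six runs in total, including blinded reference samples at 50, 100 and 150%, before fixing the procedure and limits.

Accept a run only if blanks, reference stimulation and replicate scatter meet those limits. A reasonable provisional release criterion is parallel curves and 70 to 140% potency, averaged over two independent runs, alongside the existing gel and concentration checks. Repeat invalid runs, but investigate valid failures rather than retesting until they pass.

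Finally, chart the reference response and recheck its wall loosening every six months, because a decaying standard flatters new batches. Overlap old and new lots whenever a reagent or reference changes.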